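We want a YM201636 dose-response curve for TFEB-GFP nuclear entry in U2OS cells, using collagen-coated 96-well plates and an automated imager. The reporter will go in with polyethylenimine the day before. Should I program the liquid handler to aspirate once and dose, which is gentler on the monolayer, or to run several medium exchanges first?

Consider what the tips can't reach. Each well keeps a little of its previous contents, and whatever you dispense next has to stay soluble in that mixture.

Your residual volume contains a transfection reagent, and several of those have been seen to precipitate YM201636, by an unknown mechanism. Whether polyethylenimine does so needs checking. If it does, your curve could shift to the right and understate potency.

Take the second option. Program at least three slow washes with warm, drug-free complete medium for all wells, then dispense drug diluted in fresh medium. Take brightfield images after dosing and before the readout, looking for particles absent from transfected vehicle wells. Compare the extent of vacuolation in mock-transfected and untransfected wells too, since its mere presence can survive considerable drug loss. If there are particles or the mock wells lag, add wash cycles before extending the concentration range.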